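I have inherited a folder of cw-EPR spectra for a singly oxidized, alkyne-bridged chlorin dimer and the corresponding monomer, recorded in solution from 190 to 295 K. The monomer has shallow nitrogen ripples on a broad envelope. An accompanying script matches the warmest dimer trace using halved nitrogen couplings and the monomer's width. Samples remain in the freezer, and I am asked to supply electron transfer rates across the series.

Envelopes like this arise when many small proton splittings overlap and pass for line width. Hopping averages them, narrowing their contribution by up to √2, while a finite rate adds broadening of about Δω²/(8k), with Δω the angular frequency difference between sites. These could cancel, so the script proves neither fast exchange nor unimportant protons. With nitrogen alone, I risk poor fits or inflated rates.

I therefore need frozen-solution ¹H ENDOR of the dimer and a monomer bearing the linker. If they match, I can transfer couplings, trusting DFT values only if they reproduce the ENDOR. I will exchange the largest isotropic proton couplings alongside nitrogen, each acting only while the spin occupies its site.

Next I must refit the monomer's residual width at each temperature, using that model with negligible exchange, or I will count protons twice. Then only k varies.

Near-infrared spectra should tell me whether hopping applies, and a similarly sized delocalized dimer will flag slow tumbling. The evidence behind this approach is thin, so I will also fit without protons to see my own bias.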